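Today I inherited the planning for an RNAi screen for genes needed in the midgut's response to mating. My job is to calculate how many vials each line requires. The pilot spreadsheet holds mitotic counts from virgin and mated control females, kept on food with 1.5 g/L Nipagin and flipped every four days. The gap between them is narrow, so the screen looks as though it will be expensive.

These counts arise from everything that stimulates stem cells, including microbes on the food. Virgin vials can grow slime that raises division and narrows the gap, and extra replicates cannot remove that bias. Before calculating anything, I will watch virgin vials daily for sticky film. If it forms, I will repeat the pilot with both groups on 3 g/L Nipagin, equal solvent and flips every day or two. That dose is only an experience-based starting point, so I will verify clean food, quiet virgin guts, and normal survival and laying, then size the screen from those counts.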